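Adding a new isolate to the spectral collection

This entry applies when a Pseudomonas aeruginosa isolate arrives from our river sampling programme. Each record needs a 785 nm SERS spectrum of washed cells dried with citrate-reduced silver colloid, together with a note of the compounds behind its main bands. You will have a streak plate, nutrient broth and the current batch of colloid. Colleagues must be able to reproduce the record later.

1. Treat pyocyanin as a candidate despite washing, because drying appears to release cell contents.
2. Inoculate at OD 0.15 and harvest near 3, 6 and 24 hours. Ignore broth colour, since pigment bands can dominate in late exponential phase and fade by the time the broth is green.
3. Adjust to OD 0.3 and confirm by plating. Density can change the pattern in ways normalisation cannot fix.
4. Wash cells from 1 mL three times in water to clear medium. Add 80 µL of colloid and dry 10 µL drops on foil for 90 to 180 minutes.
5. Average across the ring, which is uneven.
6. Match whole spectra against pyocyanin (about 1350, 1560 and 1600 cm⁻¹) and nucleobase standards (663, 735 and 799 cm⁻¹), since either may dominate.
7. Measure colloid, sterile broth, filtered final wash and supernatant from undried cells in colloid, to separate background and carry-over from release.
8. Run triplicates on three days and record a reproducible harvest time. Repeat for every isolate, because the timing has limited support and varies between strains.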